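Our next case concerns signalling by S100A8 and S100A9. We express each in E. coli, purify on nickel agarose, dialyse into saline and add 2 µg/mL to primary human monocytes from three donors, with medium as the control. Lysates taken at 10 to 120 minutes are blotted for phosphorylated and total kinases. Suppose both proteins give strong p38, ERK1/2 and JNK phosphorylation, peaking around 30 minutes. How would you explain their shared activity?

We cannot yet attribute this activity to either protein, because endotoxin in both preparations could explain all of it. Lipopolysaccharide from E. coli routinely survives nickel purification, and its aggregates are too large to dialyse away. Our medium control contains none of this carryover.

Would there be enough to matter? Monocytes respond to roughly 0.1 ng/mL or less, and at 2 µg/mL of protein, contamination of just 0.05% by mass delivers 1 ng/mL. Acting through TLR4, that would activate p38, ERK1/2 and JNK with a peak near 30 minutes, and we would expect it in all three donors. The S100 proteins may themselves signal through TLR4, so blocking the receptor would not separate the two explanations.

We therefore need to remove endotoxin, measure what remains and repeat the experiment alongside a matching dose of lipopolysaccharide and a mock purification from empty-vector bacteria. If activity survives cleanup and polymyxin B, disappears after protease digestion and is reproduced with low-endotoxin protein from mammalian cells, we can credit it to S100A8 and S100A9.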